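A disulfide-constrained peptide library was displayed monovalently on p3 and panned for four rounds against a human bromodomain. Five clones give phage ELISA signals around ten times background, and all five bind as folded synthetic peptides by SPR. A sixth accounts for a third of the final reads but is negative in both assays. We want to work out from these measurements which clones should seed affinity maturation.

The telling detail is monovalent display. Read share reflects capture multiplied by growth, compounded over rounds. On p8, many peptide copies hold on together, so capture can be efficient at affinities too weak for ELISA or SPR. It follows that, when all hits are weak, an early, dominant, assay-negative clone deserves provisional maturation.

With at most about one peptide per particle, that avidity drops out. Five clones also already give clear signals on p3, so there is no shortage of usable parents. Rank those five by SPR and mature the best as usual.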